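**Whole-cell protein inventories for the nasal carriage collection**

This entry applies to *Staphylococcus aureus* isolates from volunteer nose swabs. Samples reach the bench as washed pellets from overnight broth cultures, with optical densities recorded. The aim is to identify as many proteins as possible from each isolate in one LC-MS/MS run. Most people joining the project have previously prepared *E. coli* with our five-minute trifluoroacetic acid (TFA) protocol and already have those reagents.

Use bead-beating for this collection. The quick acid protocol can cost over half of the peptide identifications in *S. aureus*, even when it sterilises the sample and gives the usual amount of protein.

1. **Resuspend about 2 OD units in 500 µL of 2% SDS and hold at 95 °C for 10 minutes.** This denatures proteins. Divide bigger pellets, since scaling up needs its own pilot.
2. **Beat with 0.1 mm silica beads at 6.5 m/s, three times for 45 seconds.** This step matters far more than the buffer. Rest the tubes for 90 seconds between bursts to limit heating.
3. **Spin at 10,000 × g for 5 minutes and save the liquid.** This removes silica and debris.
4. **Verify inactivation before material leaves containment.** Beating does not guarantee sterility.
5. **Load 20 µg of protein onto 150 µg of SP3 beads in 70% ethanol.** Wash with 80% ethanol three times, then acetonitrile once, because SDS interferes with digestion and chromatography.
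6. **Reduce, alkylate and add 0.4 µg of trypsin.** This gives the 1:50 ratio needed for overnight digestion at 37 °C.

If SP3 beads are unavailable, beat the cells in buffered 8 M urea and omit heating, which would promote carbamylation. Dilute to about 1.3 M and digest at 30 °C. Expect missed cleavages in up to half of peptides, against about a quarter with SP3.

The TFA shortfall rests on limited evidence and may vary with strain and growth phase. Anyone proposing TFA for an isolate must first prepare one culture both ways, in triplicate. Use the same peptide load and acquisition, and turn off match-between-runs so that borrowed identifications cannot hide losses. Approval requires comparable fully cleaved peptide numbers, precision and coverage (proteins with at least two peptides per protein-coding gene). Colony counts and protein assays do not qualify as evidence of depth.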